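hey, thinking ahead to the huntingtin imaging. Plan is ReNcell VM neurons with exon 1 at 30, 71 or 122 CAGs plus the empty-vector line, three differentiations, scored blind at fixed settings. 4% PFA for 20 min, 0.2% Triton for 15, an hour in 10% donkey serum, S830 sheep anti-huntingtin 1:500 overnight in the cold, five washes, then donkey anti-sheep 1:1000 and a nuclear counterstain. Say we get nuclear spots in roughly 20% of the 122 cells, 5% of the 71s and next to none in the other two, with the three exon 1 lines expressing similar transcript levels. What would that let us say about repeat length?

The fluorescence reports where S830 finds accessible huntingtin exon 1 epitopes. Soluble protein should give diffuse staining, whereas an inclusion packs many epitopes into a bright spot. If no inclusions formed, the expected picture would be diffuse signal in the expressing lines, with any antibody precipitate or autofluorescent debris also appearing in the empty-vector cells. Near-zero counts in both controls make those background sources an unlikely explanation.

Longer polyglutamine tracts might bind more antibody, making the same structures easier to see at fixed settings. To explain the result, however, the 30-repeat line would need to contain many inclusions that almost all escaped detection, and the 71-repeat line would need to hide about three quarters of its positive cells. S830 is polyclonal and inclusions concentrate its targets heavily, so brightness differences could shift borderline calls but are unlikely to create this ordering. Small oligomers and buried epitopes may go unseen, which limits the claim to detectable inclusions.

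Unequal expression could also drive aggregation, but similar transcript levels remove the main concern that one construct is simply more active. Protein could still accumulate differently because expansion slows clearance, although that would itself be a consequence of repeat length.

The result would support the conclusion that longer repeats increase nuclear huntingtin inclusion formation in these neurons, with about four times as many positive cells at 122 CAGs as at 71, and essentially none at 30, at the time examined. It would not locate a precise threshold between 30 and 71 or establish that the inclusions are toxic.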